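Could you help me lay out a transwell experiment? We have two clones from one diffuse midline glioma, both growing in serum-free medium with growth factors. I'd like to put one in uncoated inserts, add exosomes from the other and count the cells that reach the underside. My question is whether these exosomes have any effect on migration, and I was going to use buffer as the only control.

Test the exosomes both with and without GW4869, which reduces the recipients' own exosome release. In spheroids of this tumour type, sibling exosomes produce no detectable migration response on their own, but they recover part of the movement lost under that drug. Two groups alone could lead you to dismiss an active preparation. Because this is known from spheroid outgrowth, your inserts will have to show whether it holds across a membrane.

1. Choose a dose that reduces vesicle release while leaving cells viable. The spheroid conditions, 10 µM GW4869 and 10 µg of exosome protein per mL, offer a starting point.
2. Seed equal cell numbers into DMSO and GW4869 inserts, keeping the drug present throughout.
3. Give half of each set exosomes, and the other half a mock isolate prepared from cell-free medium.
4. Count all groups at the same time, then calculate exosome minus mock for each set.

If the gain is clearly greater with GW4869, report activity in inhibited cells, even when counts remain below those of the DMSO controls.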